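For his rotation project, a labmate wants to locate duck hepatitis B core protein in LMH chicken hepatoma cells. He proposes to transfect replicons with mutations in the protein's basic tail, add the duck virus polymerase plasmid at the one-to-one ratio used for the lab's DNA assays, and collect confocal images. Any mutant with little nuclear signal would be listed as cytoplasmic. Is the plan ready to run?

It needs a short pilot first, because a ratio chosen for DNA yield may be unsuitable for imaging. With human hepatitis B core mutants in Huh7 cells, the reported pattern is that abundant polymerase plasmid weakens nuclear accumulation. That does not establish the same effect for duck core in LMH cells, but his design is close enough to warrant a test.

He should fix the replicon amount and compare no helper, helper below one-fifth of that mass, and his intended dose, topping up with empty vector. The low dose is simply worth trying here. The pilot should cover wild type and a known nuclear mutant, or his own mutants if none is known.

Human wild-type core can itself be nuclear, so he should measure the duck baseline too. All samples need matched doses, one fixation time, one antibody and concealed labels, with a Western blot to confirm comparable core levels.

He should adopt a dose that preserves the nuclear share in every pilot construct, going lower if necessary, and list as cytoplasmic only those mutants that also look that way without helper.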